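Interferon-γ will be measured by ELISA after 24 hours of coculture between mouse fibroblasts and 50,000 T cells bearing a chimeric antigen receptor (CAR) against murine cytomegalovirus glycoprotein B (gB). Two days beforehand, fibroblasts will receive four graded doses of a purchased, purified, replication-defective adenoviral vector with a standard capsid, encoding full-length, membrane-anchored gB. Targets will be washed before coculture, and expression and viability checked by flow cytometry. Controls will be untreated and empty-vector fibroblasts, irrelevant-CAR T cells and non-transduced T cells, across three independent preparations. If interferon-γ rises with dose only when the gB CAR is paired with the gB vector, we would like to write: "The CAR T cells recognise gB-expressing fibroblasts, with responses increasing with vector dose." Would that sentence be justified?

I need to work out whether anything other than recognition of gB on fibroblasts could produce this pattern. Adenoviral exposure could provoke innate signals that stimulate T cells, but empty-vector targets test that. If gB itself made fibroblasts generally stimulatory, the irrelevant-CAR and non-transduced cells should respond too. Tonic CAR signaling would show up against untreated targets.

Could gB arrive with the inoculum, so that the T cells respond to carried-over protein? That would worry me with an enveloped vector, which can incorporate a membrane glycoprotein. Adenovirus has no envelope, though, and a standard capsid does not display gB. The stock is also purified, two days elapse, and the targets are washed, which leaves little room for carryover.

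Next I wonder whether the antigen is available on the cells. It is full-length and membrane-anchored, and expression is checked by flow cytometry. Poor transduction of mouse fibroblasts or intracellular retention of gB could weaken the response, but neither would manufacture a specific positive one. Toxicity at high doses is covered by the viability check, and fibroblasts are not a plausible source of the interferon-γ.

Finally, does the wording overreach? A higher dose could increase the fraction of cells expressing gB, the amount per cell, or both. That would matter for a claim about antigen density, but the sentence says only vector dose, which is the variable being manipulated. It makes no claim about killing or recognition of cytomegalovirus-infected cells.

I am left with no credible alternative explanation. If the pattern holds across the three preparations, the sentence is justified as written.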